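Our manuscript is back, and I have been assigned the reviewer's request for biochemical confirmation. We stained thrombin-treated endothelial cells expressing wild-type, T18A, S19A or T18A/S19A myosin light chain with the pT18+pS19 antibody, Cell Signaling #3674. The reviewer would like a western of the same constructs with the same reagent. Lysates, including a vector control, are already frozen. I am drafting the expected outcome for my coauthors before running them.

Most people would start by promising a band in wild type only, especially after seeing little staining in mutant cells. I should tell my coauthors to expect two positive constructs, wild type and S19A, with nothing from T18A or T18A/S19A. Kinases can still reach T18 when residue 19 is alanine. Although #3674 barely stains those cells, it detects their mono-phosphorylated mutant on a western.

The reviewer will need evidence for that interpretation. I will add Phos-tag blots probed separately with #3674, anti-pS19 and anti-total light chain, using the vector sample to identify endogenous bands. Phosphorylated S19A should migrate with one phosphate, react with #3674 and fail to react with anti-pS19. I will make no promise about its brightness, which I can only learn from our samples.

Citing clean specificity in native lysates would be no substitute, because validation applies only to the mutant and assay tested. I also need to reread our draft and remove any claim that dark S19A cells lack T18 phosphorylation.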